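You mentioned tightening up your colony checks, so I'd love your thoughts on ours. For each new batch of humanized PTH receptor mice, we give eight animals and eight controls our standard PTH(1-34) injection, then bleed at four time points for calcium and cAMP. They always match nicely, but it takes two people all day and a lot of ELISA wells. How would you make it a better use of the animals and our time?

I'd stop running the full challenge on every batch. Assuming this is a targeted knock-in on a stable background, your repeated matches have already shown that the receptor responds at your standard dose. The batch-to-batch risks are mostly breeding mix-ups and slow drift, which genetic checks catch more cheaply.

1. Genotype each batch for both the presence of the human allele and the absence of the mouse one, and confirm new breeders from a second sample.
2. Track weights, litter sizes and tooth eruption, which cost almost nothing. Refresh the background every five to ten generations, and freeze sperm if you haven't already.
3. Turn your existing results into reference ranges, and find the time point that best captures each response. Plasma cAMP usually peaks around 10 to 15 minutes and calcium around one to two hours, but go by your own curves.
4. If your work assumes normal sensitivity, test that once. Your line may be fine, but a strong dose can make a less sensitive receptor look normal. Use mouse PTH, since that's what the receptor normally sees in these animals, and find the lowest dose that reliably works in wild-type littermates. Compare genotypes at that dose and about five times more, sampling at baseline and peak, and test the genotype-by-dose interaction. A deficit only at the low dose indicates reduced sensitivity.
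5. Run a short challenge about once a year, with three or four mice per genotype of the same age and sex. Measure ionized calcium at baseline and at its peak, and freeze an early plasma sample so that you only need the cAMP ELISA if calcium looks wrong. That will catch a gross failure, though not a subtle shift.
6. Save the full time course for rederivation, a new background or supplier, an unexpected phenotype or a failed short check.

Before switching, try the short version on your old data by taking four animals and two time points from each batch and seeing whether you'd have reached the same verdict. Set the pass criteria then. If calcium proves too noisy, use peak cAMP as your single readout instead. When a check fails, repeat with fresh peptide first, since PTH(1-34) oxidizes and sticks to plastic.

If your experiments already include vehicle and PTH(1-34) groups, those can replace the annual check with no extra animals. If the line is a random transgenic, though, keep a short check every few generations, because expression can fade despite a correct genotype.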